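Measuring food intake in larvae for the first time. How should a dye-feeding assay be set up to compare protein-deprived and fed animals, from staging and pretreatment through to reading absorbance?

Collect eggs for four hours and rear at equal density at 25°C to about 80 hours, well before wandering. Rinse the larvae and pretreat for four hours on 1% agar with 5% sucrose, with or without 10% yeast.

Transfer groups of 15 to yeast paste containing 0.5% Brilliant Blue FCF for 15 to 20 minutes, short enough to limit excretion. Run six to eight groups per condition, alternating treatments.

Rinse in ice-cold water, blot, count and weigh. Homogenize in 200 µl PBS, spin at 13,000 g for ten minutes, and read 100 µl at 630 nm. Avoid the fat layer, and spin again if cloudy.

Subtract readings from undyed larvae given each pretreatment, and convert using a dye standard curve. Report intake per larva and per milligram, since deprivation slows growth.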